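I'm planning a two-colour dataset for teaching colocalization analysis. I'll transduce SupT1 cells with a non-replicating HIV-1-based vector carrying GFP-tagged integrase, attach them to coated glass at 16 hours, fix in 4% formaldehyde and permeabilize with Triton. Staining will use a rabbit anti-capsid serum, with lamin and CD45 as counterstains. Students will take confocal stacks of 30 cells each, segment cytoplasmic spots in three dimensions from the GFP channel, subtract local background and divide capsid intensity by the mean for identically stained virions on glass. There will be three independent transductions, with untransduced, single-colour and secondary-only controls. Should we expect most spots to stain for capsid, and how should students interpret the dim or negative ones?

Yes, I would expect most cytoplasmic spots to stain, though I am less sure how brightly. Tagged integrase remains concentrated largely because it is enclosed in a core, and at 16 hours some spots will also be unfused particles in endosomes, especially if the vector carries VSV-G. Both contain capsid that a polyclonal serum should reach after Triton. Since students segment on GFP, a positive majority would not be a product of their selection.

Dimness is easier to misread. Only part of a virion's capsid protein forms the core, and the rest disperses at fusion, so an intact core could give perhaps half the signal of your glass reference. Virions also vary among themselves, while antibody access and imaging depth can lower the ratio further. It therefore measures relative staining and cannot be read as the fraction of shell remaining.

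Masking by host proteins could produce false negatives, but that is chiefly a risk in the nucleus, which lamin lets you exclude. SupT1 cytoplasm is thin enough for surface virions to appear internal, and CD45 deals with that as far as confocal resolution allows. Autofluorescent granules could pass for capsid-negative particles, but the untransduced cells will show how often, and your other controls cover bleed-through and nonspecific secondary binding.

Go ahead as planned. Have students report the intensity distribution and the fraction above control background for each transduction. They should describe dim spots as having less accessible capsid than an average virion, which is compatible with an intact core, and negative spots as having none detectable. Uncoating, degradation, masking and GFP aggregates all remain possible explanations, which makes a useful lesson in the limits of colocalization.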